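A bare patch of artery, pressed with a microscopic probe, still yields a thickness for its sugar coat if the fitted model assumes one. Pool those fits with the rest, and missing coat looks like thinner coat.

My other reading concerned remembered dot positions, which drift toward certain parts of a picture. Fit a preset number of attracting points, and neighboring regions can merge into one misplaced spot. In both cases, something the analyst supplied comes back looking like a finding.

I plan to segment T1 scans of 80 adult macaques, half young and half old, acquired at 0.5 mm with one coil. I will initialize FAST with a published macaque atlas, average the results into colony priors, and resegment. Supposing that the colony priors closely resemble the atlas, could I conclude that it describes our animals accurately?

The atlas would be both ingredient and benchmark. Like the assumed coat or preset count, it could shape the estimates, and pooling cannot cancel an error common to every animal. I might mistake inheritance for confirmation.

In adult humans, MNI priors bias FAST even through initialization alone, and some bias survives averaging. For macaques that is only a suspicion, with no known direction, but resemblance would not establish accuracy.

I will segment without priors, warp and average within each age group, then use those maps for initialization and final classification (`-A`, `-a`, `-P`). Dice overlap with held-out manual labels, scored separately for gray and white matter, should show whether this beats atlas-seeded and prior-free runs.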